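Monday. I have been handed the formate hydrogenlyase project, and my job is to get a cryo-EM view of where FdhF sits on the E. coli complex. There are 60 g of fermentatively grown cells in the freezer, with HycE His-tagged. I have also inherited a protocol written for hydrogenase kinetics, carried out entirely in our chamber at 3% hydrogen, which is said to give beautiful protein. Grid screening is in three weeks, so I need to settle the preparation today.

My instinct is to protect the clusters, but what I need is particles with FdhF on them. The inherited protocol would give me an active hydrogenase with hardly any. Perhaps hydrogen reduces a site in HycF and weakens its grip, though nobody has proved that. Air preserves partial occupancy, so I will stay outside the chamber from cell breakage to plunge-freezing.

I will start with 15 g in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, extract the membranes with 0.5% LMNG, and run nickel and sizing columns in 0.005%. I want the earlier main species, which still has its membrane arm. My pooling criterion will be an 80 kDa band tracking the Hyc bands, with its identity checked by mass spectrometry. Since the advice rests on one laboratory's experience, the other 45 g stay frozen until I know the yield.

I must not panic when most of the activity disappears. I will look for contacts with HycB and HycF, describe them as air-exposed, and be wary of the [NiFe] region and membrane junction.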